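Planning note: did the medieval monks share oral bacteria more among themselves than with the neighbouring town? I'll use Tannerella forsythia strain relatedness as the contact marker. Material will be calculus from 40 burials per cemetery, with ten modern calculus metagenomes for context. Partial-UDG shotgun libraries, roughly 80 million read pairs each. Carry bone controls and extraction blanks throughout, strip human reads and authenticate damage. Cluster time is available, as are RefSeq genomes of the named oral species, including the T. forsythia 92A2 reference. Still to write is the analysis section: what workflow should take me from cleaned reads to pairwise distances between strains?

The obvious route is to map to 92A2, call variants and count differences. Suppose that made the monks look more alike. Shared strains would do it, but so would reads from a related organism that was commoner in the monastery, writing the same false alleles into each consensus. Mouths carry other Tannerella lineages, some unnamed, so a database of named species leaves their reads without a proper home. Short fragments from conserved genes could then map uniquely and confidently to T. forsythia. Diet or gum disease could thus masquerade as contact.

Bone controls and blanks address soil and laboratory contamination, but these relatives belong in the calculus and carry authentic damage. Deeper sequencing would only reinforce their alleles. If I instead saw no difference between cemeteries, variable mismapping or several strains within one mouth could have blurred real sharing. Deamination worries me less, because partial UDG treatment confines most of it to the read ends.

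The reference set therefore needs widening before any distances are calculated. I would assemble and bin the ancient and modern metagenomes, add the resulting Tannerella and related genomes, along with public unnamed oral genomes, to the RefSeq set, and dereplicate by species, keeping 92A2 as the sole T. forsythia representative. I would then map competitively with ancient-DNA settings, remove duplicates, trim two bases from each end and retain reads with mapping quality of at least 30. After masking repeats, mobile elements and abnormally deep regions, I would call bases with at least fivefold coverage and 90% agreement.

Assembly may miss rare relatives, so I would check each sample's proportion of mixed-allele sites. Where it stands well above that of the cleanest samples at comparable depth, I would mask the affected genes if the excess is local, and exclude the sample if it is genome-wide with no dominant strain.

From what remains, mask recombinant tracts, calculate differences per jointly called site, and compare distances within and between cemeteries by permuting burial labels.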